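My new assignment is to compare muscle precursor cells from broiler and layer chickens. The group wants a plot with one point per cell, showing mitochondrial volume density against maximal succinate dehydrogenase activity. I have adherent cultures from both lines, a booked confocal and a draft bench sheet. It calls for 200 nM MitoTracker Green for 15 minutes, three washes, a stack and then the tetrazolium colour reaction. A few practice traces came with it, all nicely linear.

Both axes have to come from one cell, so whatever marks the mitochondria must leave the enzyme alone. I can't assume that of MitoTracker Green. This very loading can cut maximal activity, and extra washes or an artificial electron carrier won't save it. The practice slopes are probably too shallow, straight as they are. I have no factor to correct them with, nor any assurance that both lines would lose the same proportion.

I'll rewrite the sheet around matrix-targeted GFP, which seems to leave activity intact. The evidence for either label is sparse and isn't from birds, so my first run will compare unlabelled, dye-loaded and imaged GFP sister cultures, at 20–30 cells apiece. That will give me native capacity, the dye's bias and a test of the replacement.

I'll try CellLight Mitochondria-GFP at the maker's dose for 24 hours at 37 °C in growth medium, then wash with PBS and see whether chicken cells express it well. From isolated, evenly bright cells I'll take 0.5 µm slices, deconvolve and threshold. Mitochondrial volume over cell volume gives my horizontal axis.

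Next I'll add the reaction mix at 22 °C. It needs 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer at pH 7.4. A succinate titration will tell me whether that saturates.

I'll sample calibrated optical density at 570 nm every 15 seconds, avoiding nuclei, fit the linear eight minutes or so, and subtract a no-succinate slope. My vertical axis is that net change per minute divided by (26,478 M⁻¹ cm⁻¹ × path length in cm). Optical slice thickness serves as the path once I've checked that optical density scales with it. Dividing by volume density then gives capacity per mitochondrial volume.

Both lines must get the same label, as GFP can give higher volumes than MitoTracker. If either resists transduction, I'll measure dye volumes and unstained activity in different dishes for both, and tell the group we can only compare averages.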